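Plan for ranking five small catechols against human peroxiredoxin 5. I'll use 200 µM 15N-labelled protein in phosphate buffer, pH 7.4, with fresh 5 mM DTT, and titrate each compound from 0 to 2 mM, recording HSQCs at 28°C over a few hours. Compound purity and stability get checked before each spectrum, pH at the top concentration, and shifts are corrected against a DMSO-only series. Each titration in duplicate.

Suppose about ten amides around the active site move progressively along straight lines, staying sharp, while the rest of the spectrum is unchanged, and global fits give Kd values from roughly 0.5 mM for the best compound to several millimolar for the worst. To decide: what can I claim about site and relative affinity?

I'll start with the compound in the tube. A catechol at pH 7.4 can oxidise to a quinone and generate peroxide, so it could end up attached to a cysteine or oxidise the catalytic one. That would perturb the very region where I see shifts. However, 5 mM fresh DTT should keep the system reduced over a few hours, and the stability checks would reveal substantial compound loss. A covalently modified or disulfide form would also usually give a second set of peaks growing as the originals fade. Sharp peaks travelling along straight lines indicate fast exchange between free and bound states, so this chemistry is an unlikely explanation.

Next I follow the protein. Could it be aggregating or changing its oligomeric state? To drive the titration curves, a sizeable fraction would have to change, and I would expect altered linewidths, lost intensity or shifts across the interface. About ten sharp, moving amides in an otherwise unchanged spectrum argue against that. The pH and DMSO controls cover the other obvious sources of smooth movement.

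Finally, I follow the bound fraction into the fit. With 200 µM protein, I need the quadratic binding equation to allow for ligand depletion. At 2 mM compound, a Kd of 0.5 mM gives about 80% occupancy, which constrains the curve well. A Kd of 5 mM gives under 30%, so affinity and maximum shift trade off against each other. That makes the weakest values imprecise, but it is unlikely to erase a severalfold gap from the best compound.

I would claim weak, reversible binding at or immediately beside the active site of the reduced protein, and rank the compounds by fitted Kd, with the best near 0.5 mM. I would group weak compounds whose intervals overlap and give lower limits where the curves barely bend. The shifts locate the site, although they do not by themselves establish a pose or inhibition.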